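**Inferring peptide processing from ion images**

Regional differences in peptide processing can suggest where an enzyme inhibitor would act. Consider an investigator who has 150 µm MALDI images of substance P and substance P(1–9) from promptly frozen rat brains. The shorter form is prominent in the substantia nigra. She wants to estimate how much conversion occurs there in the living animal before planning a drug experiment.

That inference requires stopping cleavage at collection. Cold only suspends peptidase activity, so fragments formed after death can inflate apparent conversion severalfold.

She should collect new brains and begin conductive heating at 95 °C within one minute of decapitation, completing the stabilizer's structure-preserving program before freezing them. Many parent peptides then give at least double the signal, at the price of slight distortion that this resolution accommodates. She can then divide fragment by parent intensity in each region. Any excess confined to unheated brains points to an artifact of handling.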